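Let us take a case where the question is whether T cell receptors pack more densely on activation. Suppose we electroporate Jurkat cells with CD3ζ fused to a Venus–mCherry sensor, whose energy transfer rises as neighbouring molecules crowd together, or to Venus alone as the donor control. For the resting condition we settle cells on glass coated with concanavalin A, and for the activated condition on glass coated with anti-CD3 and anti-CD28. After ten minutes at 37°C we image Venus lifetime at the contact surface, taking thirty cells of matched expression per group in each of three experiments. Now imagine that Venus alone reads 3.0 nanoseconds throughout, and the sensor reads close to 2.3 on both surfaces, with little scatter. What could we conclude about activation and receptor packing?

I start with what shortens the Venus lifetime. A fall from 3.0 to 2.3 nanoseconds means about 23% energy transfer, but each Venus already has an mCherry tethered beside it. Transfer within one molecule could plausibly supply all of that, so I might see 2.3 with no clustering at all. Venus alone cannot tell me how much comes from neighbours, or how far the reading would move if they crowded closer.

Next I ask whether the resting cells are resting. Concanavalin A is a multivalent lectin that binds and crosslinks surface glycoproteins, including the T cell receptor, and it is a standard T cell stimulant. Ten minutes at 37°C is ample for clustering and signalling in Jurkat cells, and I am imaging exactly the membrane that touches it. Its effect could well be comparable to that of the antibodies. Both groups may therefore contain clustered receptors, and the small scatter would only show that they are reproducibly alike.

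I can conclude that the sensor reads the same on these two coatings, but not that activation leaves packing unchanged. The likeliest problem is that I have compared two stimulated states. I would repeat with a minimally stimulating baseline, such as a supported bilayer carrying only ICAM-1, and confirm rest and activation by calcium or phospho-ZAP70. I would also measure the sensor on a monomeric membrane protein at low density and after forced clustering. Only with a quiet baseline and a demonstrated sensor response would equal lifetimes argue against denser packing.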